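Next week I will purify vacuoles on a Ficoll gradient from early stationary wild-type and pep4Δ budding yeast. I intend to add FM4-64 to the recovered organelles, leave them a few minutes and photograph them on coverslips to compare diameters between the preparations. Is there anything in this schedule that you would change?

Go ahead with the brief stain and image straight away. You are adding dye to isolated vacuoles, so it inserts directly into the membrane you want to measure.

Timing becomes a concern when FM4-64 is given to intact cells and has to travel inward from the plasma membrane. That delivery is reportedly slower in early stationary yeast than in log phase, and early stationary pep4Δ cells fall behind wild type, many still showing surface and punctate dye after 3 h. For whole cells you would start with a 3 h chase and check each strain. Your preparation has no such journey, whatever the age or genotype of the source culture, and hours of waiting would only give fragile organelles time to deteriorate.

Keep both preparations cold in the same osmotically supportive buffer, since swelling or shrinkage would change the diameters. Pipette gently with wide-bore tips, and match the dye concentration and the time from gradient to coverslip. Stain for a few minutes as planned, focus on the widest plane of each intact vacuole, and measure the rings.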